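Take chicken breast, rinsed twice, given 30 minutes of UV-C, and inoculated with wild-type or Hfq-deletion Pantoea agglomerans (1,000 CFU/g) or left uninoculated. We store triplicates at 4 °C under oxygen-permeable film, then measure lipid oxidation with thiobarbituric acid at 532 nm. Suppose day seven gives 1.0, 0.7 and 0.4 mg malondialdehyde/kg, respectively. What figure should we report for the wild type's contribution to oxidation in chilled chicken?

The natural calculation subtracts the uninoculated value from the wild-type value. If that gave a misleading figure despite well-behaved controls, the likeliest source would be a step shared by every sample, such as irradiation. UV-C can initiate lipid oxidation, but any fixed amount it adds appears in all three groups and cancels on subtraction.

What the controls cannot reveal is an interaction, in which irradiation creates hydroperoxides or depletes antioxidants and so magnifies the later bacterial effect. To account for much of the difference, it would have to make the meat substantially more prone to oxidation. However, breast is lean and low in haem pigment, and UV-C reaches only a thin surface layer. The bacteria do grow in that layer, but strongly primed meat should also oxidise appreciably by itself during a week in air. The control reaches only 0.4 mg/kg, an unremarkable value for stored chicken, so a dominant interaction is unlikely.

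Surviving native bacteria could also contribute. Their background effect is included in the uninoculated value, however, and subtraction still gives the net effect of adding Pantoea.

The figure to report is 1.0 minus 0.4, or 0.6 mg malondialdehyde equivalents/kg above the uninoculated control, for rinsed, UV-treated breast after seven days at 4 °C. The deletion strain adds 0.3 mg/kg, half as much. The remaining 0.4 mg/kg is background, including any oxidation caused directly by the UV-C.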